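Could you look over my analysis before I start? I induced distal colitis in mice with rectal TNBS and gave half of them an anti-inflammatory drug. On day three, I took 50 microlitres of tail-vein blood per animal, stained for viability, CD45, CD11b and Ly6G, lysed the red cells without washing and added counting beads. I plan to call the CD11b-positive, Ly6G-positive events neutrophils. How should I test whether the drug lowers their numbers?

A quick comparison of percentages could mistake a change in lymphocytes for a change in neutrophils, so use your beads to obtain absolute counts. Your proposed cell definition is sound.

Ly6G becomes misleading when a sample contains mouse distal colon, whose epithelial cells express it even in healthy animals. Such tissue calls for epithelial exclusion and a separate neutrophil marker. You sampled blood, so colonocytes are not contributing and your panel needs no additions.

1. Check compensation, then select live, single, CD45-positive cells.
2. Draw the CD11b-positive, Ly6G-positive gate and apply it consistently to both groups.
3. Gate the beads separately, starting from all events so that your cell gates do not discard them.
4. Calculate neutrophils per microlitre as (neutrophil events ÷ bead events) × (beads added ÷ 50).
5. Compare drug and control groups with each mouse as one replicate, giving the difference and its confidence interval.

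Describe the outcome as the effect of the drug on circulating neutrophils on day three.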